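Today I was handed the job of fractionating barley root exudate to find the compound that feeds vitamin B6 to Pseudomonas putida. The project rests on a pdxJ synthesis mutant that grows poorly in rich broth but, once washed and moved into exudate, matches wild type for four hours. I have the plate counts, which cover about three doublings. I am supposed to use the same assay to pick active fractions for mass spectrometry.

Before I hunt for a compound, I need evidence that there is one. The B6 cofactor is reused, and washing will not strip it from enzymes inside the cell. With a starting content Q and a minimum requirement Qmin, I should expect about log2(Q/Qmin) doublings without any supply. An eightfold surplus explains all the growth on file, and it could make even an empty fraction look active. I am tempted to assume that cells struggling in broth have no surplus, but their needs in exudate may be lower.

Most of my effort therefore belongs in preparing the inoculum.

1. I will verify that the mutant requires B6 in defined medium. If so, I cannot simply grow it with none.
2. I will titrate pyridoxine and pick a level that restricts yield while plate counts show good viability.
3. I will grow mutant and wild type with that level and with plenty, so I can distinguish depletion from the change of medium.
4. I will put each culture into whole exudate with and without pyridoxine. The rescue dose gets its own titration because it may be much higher.
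5. I will count just after transfer, note any initial loss separately, and calculate log2(final count/initial count).
6. I will follow many more generations, watching for a late plateau.

If only the depleted mutant stops and pyridoxine rescues it, the original growth probably came from reserves, and I should pause the fractionation. If rescue fails, I will check starvation damage and delivery, then compare early and late pathway mutants for a separate role of an intermediate. If depleted cells keep up throughout, searching for a supply makes sense, and I will screen fractions with those cells.

The precedent is one species and one cofactor, with reserves inferred from growth, so for now this is only an explanation I must exclude.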